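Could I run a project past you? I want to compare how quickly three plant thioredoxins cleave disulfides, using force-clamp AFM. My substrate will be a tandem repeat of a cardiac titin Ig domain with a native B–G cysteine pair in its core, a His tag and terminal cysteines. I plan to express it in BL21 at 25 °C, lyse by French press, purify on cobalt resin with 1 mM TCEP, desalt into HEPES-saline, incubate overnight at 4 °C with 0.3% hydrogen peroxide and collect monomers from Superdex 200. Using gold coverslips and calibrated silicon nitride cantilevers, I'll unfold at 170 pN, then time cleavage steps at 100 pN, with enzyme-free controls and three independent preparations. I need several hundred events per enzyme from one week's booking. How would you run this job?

Every useful event here needs a domain that already contains its disulfide, so I am following the cysteines through the preparation. The BL21 cytoplasm is reducing, and purification in TCEP should leave the pair reduced. Desalting removes the reductant, so I am not worried about carryover. That leaves the peroxide step responsible for nearly all the usable substrate.

Peroxide at 0.3% is roughly 90 mM, a large dose overnight. It must convert one thiolate to sulfenic acid, which its partner then attacks. Inside a folded core, cysteines are poorly accessible and mostly protonated, so this may be slow at 4 °C. Native geometry favours closure once oxidation starts, but does not guarantee that it starts. Meanwhile, exposed methionines and the terminal cysteines can oxidise, the latter to sulfinic or sulfonic acids that anchor poorly to gold. The treatment could therefore leave cores reduced while damaging the attachment sites. Superdex would reveal neither problem, because all these forms can run as monomers.

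The mechanics concern me less. Unfolding at 170 pN should extend each oxidised domain as far as its disulfide, exposing the bond for cleavage at 100 pN. Domains lacking the bond give longer unfolding steps and can be excluded, so they mainly cost yield. Internal disulfide exchange would need a third nearby cysteine, which is not described, and enzyme-free controls cover background steps. Yield matters, though, because long-lived tethers are scarce and the booking is short.

I would keep the force protocol and make two changes beforehand. First, I would replace the fixed peroxide treatment with a small comparison against glutathione redox buffer under mildly destabilising conditions, followed by refolding. Second, I would qualify each preparation with a short pulling test, requiring durable tethers and mostly short, disulfide-limited unfolding steps before committing the week. I am moderately confident that the present preparation risks too few events, but less sure which oxidation conditions this domain will prefer.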